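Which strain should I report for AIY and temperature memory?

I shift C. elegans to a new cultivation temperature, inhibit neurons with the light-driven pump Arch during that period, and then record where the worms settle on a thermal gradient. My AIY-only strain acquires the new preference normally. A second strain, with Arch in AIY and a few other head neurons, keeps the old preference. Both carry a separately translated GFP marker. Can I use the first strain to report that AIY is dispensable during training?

That conclusion would be premature. Other neurons may compensate when AIY alone is inhibited, so your cleanest strain can hide a real contribution. The most informative experiment is to keep the second strain, remove Arch from its AIY neurons, and see whether learning comes back.

1. Identify every GFP-labeled neuron and record how often it is labeled. Do this for each line, since transgenes sharing a promoter can differ. Retain broad lines with dependable AIY expression.

2. Cross shifted and unshifted cultivation with light and darkness, keeping retinal constant. Run the gradient with the light off, and test the shift-by-light interaction by two-way ANOVA. Worms must learn in darkness, and illumination alone must leave later thermotaxis normal.

3. In the defective line, inject equal concentrations of sense and antisense Arch plasmids under a second promoter whose pattern overlaps the first in AIY. Recovery of learning under illumination implicates AIY. Spare another labeled neuron in the same way for comparison.

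4. Double-stranded RNA can travel between cells, so target GFP with those same promoters and confirm that only the intended neurons go dark. Widespread knockdown would also restore learning, while telling you nothing about AIY. Dim cells will be hard to judge.

5. Test narrow drivers singly and together, setting aside combinations that fail to learn in darkness. Rescue in step 3 alongside a normal AIY-only strain suggests redundancy, although weaker inhibition in that strain remains possible.

6. Cross-check with a chronic silencer such as unc-103(gf). A defect is supportive, but it cannot establish timing and might reflect prolonged inactivity or unseen expression elsewhere.

If learning returns, report a circuit that includes AIY and leave its partners open. Support for this approach comes from AIA in odor learning, so your own controls must establish it for thermotaxis. You would have less need of it if independent specific drivers already blocked learning.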